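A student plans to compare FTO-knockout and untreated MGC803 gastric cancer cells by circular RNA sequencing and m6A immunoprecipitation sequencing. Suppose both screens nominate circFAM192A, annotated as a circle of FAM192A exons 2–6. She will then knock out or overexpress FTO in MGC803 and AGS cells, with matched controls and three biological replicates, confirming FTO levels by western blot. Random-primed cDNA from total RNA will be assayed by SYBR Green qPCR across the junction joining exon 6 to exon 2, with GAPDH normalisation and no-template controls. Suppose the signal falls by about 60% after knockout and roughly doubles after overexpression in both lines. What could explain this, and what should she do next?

I first ask what qPCR takes for granted. On ordinary mRNA, an amplicon identifies its transcript, whereas here it identifies only a junction. Could something other than a circle supply it? Primers spanning exon 6 to exon 2 face away from each other on normal genomic DNA and mRNA, so simple contamination won't amplify exponentially. It would take a tandem duplication, trans-splicing, mispriming or template switching, none of which no-template controls detect. These would have to supply much of the signal to produce such changes. Genomic DNA wouldn't follow FTO in both directions, and template switching seldom recreates exact splice boundaries, so a real circle is more likely, though not yet proven.

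The method also assumes a consistent cDNA yield per molecule. Reverse transcriptase can travel repeatedly around a circle, but that inflation should largely cancel when comparing the same circle between conditions. Ordinary enzymes also read through m6A well enough that methylation is unlikely to create a fivefold span.

What remains open is whether the effect is specific to the circle. If FTO changes FAM192A transcription, circular and linear products could move together by the full amount observed.

My likeliest reading is that FTO raises circFAM192A abundance, possibly by removing m6A that promotes decay, although increased production fits equally well. Next she should Sanger sequence the amplicon, include no-RT and genomic DNA controls, and compare RNase R-treated with mock-treated RNA across the FTO conditions, normalising to the mock aliquots because GAPDH will be digested. I expect the junction signal and its FTO dependence to survive. She should then measure linear FAM192A and its pre-mRNA, rescue the knockout with wild-type versus catalytically inactive FTO, and use m6A immunoprecipitation with junction qPCR and an actinomycin D chase to test methylation and stability.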